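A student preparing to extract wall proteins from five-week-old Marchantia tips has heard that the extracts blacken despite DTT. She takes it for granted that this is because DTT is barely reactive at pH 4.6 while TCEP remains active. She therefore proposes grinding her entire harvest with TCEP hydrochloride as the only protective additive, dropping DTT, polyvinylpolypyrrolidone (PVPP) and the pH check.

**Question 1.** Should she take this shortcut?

**Answer.** She should begin with the complete mixture, on a small scale, and measure its pH. Usable, light brown extracts come from grinding with 10 mM TCEP, 20 mM DTT and PVPP together. TCEP is probably important, but that does not show it works alone, and a 10DG column will not decolorize a failed batch.

**Question 2.** What else could explain the mixture's success?

**Answer.** Activity in acid is only one possibility. TCEP hydrochloride might lower the weak buffer's pH enough to slow oxidation. Total reductant, PVPP or timing might also contribute.

**Question 3.** How should she choose her buffer?

**Answer.** With PVPP and timing fixed, she should make duplicate grinds using 20 mM DTT, 30 mM DTT and the complete mixture, all returned to pH 4.6, plus the mixture unadjusted. Success confined to both TCEP buffers points to TCEP. Success with 30 mM DTT too means more reductant will do. Success only in a more acidic, unadjusted buffer points to pH. She should then process her harvest in a tested buffer giving pale extracts, adequate yield and distinct bands.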